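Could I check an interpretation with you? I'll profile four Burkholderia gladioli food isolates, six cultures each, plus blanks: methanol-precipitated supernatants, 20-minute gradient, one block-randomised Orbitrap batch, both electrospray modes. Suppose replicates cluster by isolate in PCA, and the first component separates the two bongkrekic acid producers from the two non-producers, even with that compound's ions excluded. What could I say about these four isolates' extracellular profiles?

Your design deals with the main analytical explanations for that pattern. Block randomisation in one batch makes drift unlikely to sort cultures by isolate, and the blanks let you identify background features. PCA also never sees the producer labels, so it cannot have been fitted to that split.

One thing to consider is whether bongkrekic acid still contributes through overlooked adducts, fragments or isomers. To create the separation, those leftovers would have to carry much of the total variance. With ordinary log transformation or scaling across hundreds or thousands of features, that is unlikely, and a look at the loadings and their retention times will show whether many different compounds contribute.

The other consideration is how far the association reaches. Four isolates can be divided into two pairs in only three ways, so relatedness or growth characteristics could easily line up with producer status. That would matter if you claimed a general producer signature or an effect of toxin production. It doesn't undermine a description of these four isolates, since differences in growth and nutrient use are real contributors to their extracellular profiles.

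You could therefore say that, under these culture and analytical conditions, the four isolates have reproducibly distinct extracellular metabolite profiles, and that the largest axis of variation separates the two producers from the two non-producers even after excluding ions assigned to bongkrekic acid. Report the variance that component explains and its leading features. The reading that these isolates differ beyond the compound itself is sound.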